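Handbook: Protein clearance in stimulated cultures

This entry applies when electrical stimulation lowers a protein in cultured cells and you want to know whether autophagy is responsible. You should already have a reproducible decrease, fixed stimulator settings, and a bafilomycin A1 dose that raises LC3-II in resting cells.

1. Prepare vehicle/sham, bafilomycin/sham and bafilomycin/stimulation dishes. Stimulation can largely erase the signs of the block, so resting cells can falsely reassure you.
2. Keep the drug present and harvest as stimulation ends, because markers could rebuild during recovery.
3. Blot LC3-II against a loading control. Confirm the rise in shams, then compare the bafilomycin arms. Evidence for interference is limited, and this tests your own setup.
4. If stimulation clearly lowers LC3-II, record the block as unverified. Protein loss despite the drug cannot then be called autophagy-independent.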